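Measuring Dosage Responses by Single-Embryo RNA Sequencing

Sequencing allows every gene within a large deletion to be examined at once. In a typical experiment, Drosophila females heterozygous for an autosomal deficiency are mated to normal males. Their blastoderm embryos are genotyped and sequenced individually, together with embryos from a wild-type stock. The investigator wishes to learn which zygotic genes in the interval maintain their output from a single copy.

This comparison changes the mother along with the copy number. A multigene deficiency can alter her eggs and raise even zygotic transcription, so partly compensated genes may appear fully compensated. Additional libraries cannot remove that bias.

Perform the cross in both directions. Base the estimate on embryos from deficiency fathers, using controls with the same maternal genotype. For each gene, divide mean normalized one-copy expression by mean two-copy expression to obtain R; compensation is 2R − 1. Where the directions disagree, report both and rely on the paternal value.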